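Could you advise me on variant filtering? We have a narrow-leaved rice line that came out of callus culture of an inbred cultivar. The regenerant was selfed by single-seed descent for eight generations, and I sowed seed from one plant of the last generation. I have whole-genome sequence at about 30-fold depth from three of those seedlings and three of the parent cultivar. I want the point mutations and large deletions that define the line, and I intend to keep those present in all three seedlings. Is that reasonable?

Yes, go ahead. Requiring agreement causes trouble in lines multiplied vegetatively from culture, where plantlets can inherit different mixtures of cell lineages and one intact plantlet can veto a widespread deletion. Your line has passed through eight generations of single-seed descent. Each began from a single zygote, so any chimerism in the regenerant is gone, and selfing has fixed or eliminated nearly all its mutations. The changes that define the line should be in every seedling.

1. Align all six samples to the same reference, mark duplicates, and check coverage and sample identity.

2. Call small variants jointly. Filter on mapping and genotype quality, and require adequate depth in every sample, starting at more than 10 reads.

3. Keep sites where all three seedlings are homozygous for one allele and all three parental plants are homozygous for another. This also removes differences between your cultivar and the reference.

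4. Call deletions from normalized depth, split reads and discordant pairs. A fixed deletion should have almost no uniquely mapped reads in any seedling and normal coverage in the parent. Keep the shared calls, allowing for small differences in estimated endpoints.

5. Pool the three seedlings' reads to refine those breakpoints, and inspect the alignments, especially near repeats.

6. Set aside calls confined to one or two seedlings, once you have checked that poor coverage does not explain their absence. They are probably errors, recent mutations or rare sites that still segregate, and they do not define the line.

7. Validate the variants you intend to use in fresh seedlings with parental controls, using Sanger sequencing for point mutations and junction PCR for deletions. For identification markers, also check related cultivars.

This gives you the line's fixed differences. To learn which, if any, is linked to narrow leaves, cross the line to its parent and follow the variants and the trait in the F2.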